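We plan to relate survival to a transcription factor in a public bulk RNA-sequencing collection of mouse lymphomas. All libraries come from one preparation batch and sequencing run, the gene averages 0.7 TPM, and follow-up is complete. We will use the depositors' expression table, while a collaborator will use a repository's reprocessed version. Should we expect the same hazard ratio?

Batch effects are the usual worry, but these libraries were prepared and sequenced together. What does vary is the procedure that turns observations into values, and precision calculated under one procedure says little about agreement with another. A molar can exceed its predicted size when measured by length, yet fall short by area.

The two tables are likewise two measures of identical specimens. In human tumours, quantifications of a weak gene can correlate at only about 0.4, probably because a few reassigned reads reorder patients. Suspect the same in mice: either analyst might find the stronger association and wrongly blame the other's code.

Agree on a primary table before examining outcomes. Keep the mice present in both, correlate their values, and standardize each set. Fit identical Cox models, then report the correlation and both hazard ratios per standard deviation, with intervals. Call the association robust to this processing only if direction and size are similar.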